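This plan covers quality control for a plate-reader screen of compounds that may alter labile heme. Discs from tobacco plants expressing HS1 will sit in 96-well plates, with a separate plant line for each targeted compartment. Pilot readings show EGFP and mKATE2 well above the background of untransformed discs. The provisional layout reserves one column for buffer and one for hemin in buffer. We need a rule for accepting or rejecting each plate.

Plate acceptance will depend on two controls that act through endogenous synthesis. Discs soaked in hemin alone may show no response in any compartment, most likely because little enters. Changing the detector does not remove that obstacle, and sound plates could be rejected.

The high-heme control will be 5-aminolevulinic acid, first titrated at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, over 24 dark hours. The low-heme control will be gabaculine, titrated at 0, 125, 250 and 500 µM over 24 hours. All discs will come from leaves of one age.

After background subtraction, each well's score will be its EGFP/mKATE2 ratio divided by the mean mock ratio for that line. We will accept plates when precursor wells fall below 1 and gabaculine wells exceed 1, both beyond mock scatter. This rule covers cytosolic, plastid and mitochondrial lines. Nuclear responses are too weak to serve.

Results elsewhere are inconsistent, so the first plates will retain hemin wells to check for a cytosolic response under our conditions.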